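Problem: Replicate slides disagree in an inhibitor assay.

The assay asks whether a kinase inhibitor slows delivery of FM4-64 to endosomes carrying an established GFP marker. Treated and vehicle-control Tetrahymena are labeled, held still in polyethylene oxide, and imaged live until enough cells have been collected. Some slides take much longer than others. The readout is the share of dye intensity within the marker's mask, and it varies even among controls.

Possible cause: Slower slides may include more cells with apparent multivesicular phagosomes. These can arise during immobilization, notably in polyethylene oxide, and they concentrate FM4-64. When they lack the marker, they lower the readout by the same proportion as their share of the measured dye, which resembles inhibition. Collecting more cells from an aging slide only adds affected ones.

Remedy: Turn off the GFP display and focus through every candidate in the FM4-64 channel. Look for bodies as large as phagosomes with smaller vesicles inside, taking care not to count normal food vacuoles or posterior groups of endosomes. Record and measure only cells with few or none, under a rule set in advance. Avoid merely masking the bodies, because trafficking elsewhere may be abnormal too. Change slides frequently, and note rejections and mounting times.

Verification: Descriptions of this effect are qualitative, so test it by comparing new and aged control mounts at a matched time after labeling. Also compare rejection rates between treatments. Bodies present from the outset only in treated cells may be a drug effect and should be reported.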